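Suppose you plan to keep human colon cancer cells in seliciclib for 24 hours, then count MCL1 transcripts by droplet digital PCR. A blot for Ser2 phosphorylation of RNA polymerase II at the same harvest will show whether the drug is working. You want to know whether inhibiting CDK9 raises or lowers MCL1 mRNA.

The count equals starting RNA, plus everything made, minus everything degraded. A fall followed by replenishment can therefore look like no response. In these cells, seliciclib lowers MCL1 mRNA within hours, and it rebounds within a day although phospho-Ser2 remains low. Neither precise counting nor the final blot reveals that history.

It follows that you need both measurements twice, in the first few hours and at harvest, each against time-matched vehicle. If they disagree, take your working direction from the earliest RNA with reduced phospho-Ser2, and report the 24-hour count as a response to prolonged exposure.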